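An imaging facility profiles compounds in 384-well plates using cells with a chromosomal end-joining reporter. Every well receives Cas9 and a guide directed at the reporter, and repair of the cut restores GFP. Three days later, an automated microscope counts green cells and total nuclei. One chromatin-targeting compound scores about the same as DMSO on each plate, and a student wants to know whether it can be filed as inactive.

**Does the matching score establish that repair is unaffected?**

It does not. The microscope counts green cells whatever their origin. If the compound lights up the reporter independently of Cas9 while also inhibiting repair, the two changes can cancel. More plates or a correction for delivery would preserve that bias.

**Which wells would settle whether the score is usable?**

Add compound and DMSO wells without Cas9, keeping the line, dose, timing, and image thresholds the same. Do this for each compound, since little is known about how common the effect is. Unchanged background permits the usual scoring. A rise that is appreciable against the Cas9-induced signal makes the score confounded, and subtraction is unreliable because the signals need not add.

**What should follow such a rise?**

Pretreat for about two hours, transfect pre-cut, non-replicating reporters or intact counterparts, and perform flow cytometry at 24 hours. Compare treatments using 100 × F(cut)/F(intact), where F is positive count times mean intensity, divided by that product for a transfection marker. A decrease suggests chromosomal inhibition, although plasmids lack native chromatin and replication.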